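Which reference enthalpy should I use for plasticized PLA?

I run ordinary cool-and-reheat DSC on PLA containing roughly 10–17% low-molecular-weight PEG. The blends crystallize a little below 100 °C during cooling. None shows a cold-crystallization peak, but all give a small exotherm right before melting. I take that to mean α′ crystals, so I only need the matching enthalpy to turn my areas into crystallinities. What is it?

Best answer: For the cooling run, you probably need the α value. Using α′ would make your crystallinities nearly a third too large.

PEG lowers the temperature at which α develops, so your peak position cannot establish α′. Your exotherm does signal α′ converting to α, but it carries no information about when the α′ appeared. Such blends can pick up a minor amount during reheating with no distinct peak.

Use both expressions (J/g, T in °C):

Δhα(T) = 45.7 + 0.74T − 0.0011T²

Δhα′(T) = 20.9 + 0.74T − 0.0011T²

Subtract the blend's liquid heat capacity from each specific heat curve, integrate from the melt, and divide by the true PLA fraction. Call that H(T). Take the largest H/Δhα during cooling as Xα. On reheating, keep Xα fixed and add an α′ fraction of (H − XαΔhα)/Δhα′. Once past the exotherm, switch to H/Δhα.

Declare these assignments as assumptions, since most of your composition range lacks diffraction support. You can test them with X-ray patterns, looking for α after cooling and low-angle shoulders emerging as you heat.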